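Where do people think they saw a dot? Their memories drift toward certain parts of a picture, and researchers often locate those parts by fitting a preset number of attracting points. If the number is too small, neighbouring regions get merged and the points land in the wrong places, although the fit may look respectable.

The difficulty is a general one. A model handed a faulty premise adjusts whatever it is allowed to adjust, and those adjustments are then read as findings.

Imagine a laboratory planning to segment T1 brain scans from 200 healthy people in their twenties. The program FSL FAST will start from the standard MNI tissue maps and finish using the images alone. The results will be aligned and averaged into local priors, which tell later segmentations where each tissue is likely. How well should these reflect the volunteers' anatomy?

The standard maps supply the premise, as the preset count did, and the tissue borders move, as the fitted points did. One difference seems reassuring, since FAST can leave its starting values behind. In practice their influence persists, even in young adults, and this setting tends to match manual labels less well than using no priors. Expect smooth, handsome averages with an inherited bias, probably toward white matter at the expense of grey. The evidence is too limited to supply a correction factor.

Since restricting MNI priors to initialization doesn't prevent bias, leave them out of the first round. Segment each brain without priors, align the maps to a template for this age group, and average them. Then resegment with these priors guiding both initialization and final classification. Against manual labels, expect an improvement over the prior-free round for grey matter, though not necessarily for white.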